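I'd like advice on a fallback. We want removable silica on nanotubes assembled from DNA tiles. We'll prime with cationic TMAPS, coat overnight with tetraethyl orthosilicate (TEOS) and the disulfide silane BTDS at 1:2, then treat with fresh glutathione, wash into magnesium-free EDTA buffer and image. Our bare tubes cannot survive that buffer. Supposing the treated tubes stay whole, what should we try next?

You might suspect that the DNA is simply too sturdy, but the fragility of bare tubes excludes that. What stands out is that two monomers are racing for the same template. The winner can build a connected skeleton from a small share of the feed, so cutting its rival's links achieves little. TEOS probably wins here, and nudging the ratio could waste weeks.

On DNA origami crystals, TEOS can keep a coating glutathione-resistant even at 1:5. Findings differ among labs, and for tile nanotubes this is only a suspicion.

Test it by running your blend beside a coat with no TEOS. BTDS alone needs a larger dose and longer growth, so borrow the conditions for individual origami: six TMAPS and 125 BTDS molecules per nucleobase, with the BTDS added undiluted, and four days of rotation. Increase dose and time until unreduced tubes withstand three hours in EDTA. Then see whether three hours in fresh 10 mM glutathione removes that protection.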